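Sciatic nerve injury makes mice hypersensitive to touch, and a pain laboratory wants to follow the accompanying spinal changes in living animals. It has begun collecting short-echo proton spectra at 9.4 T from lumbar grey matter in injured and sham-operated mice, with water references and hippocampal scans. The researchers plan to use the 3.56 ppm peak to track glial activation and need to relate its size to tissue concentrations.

A spectrum is a sum of broadened metabolite patterns:

S(f) = Σ cᵢBᵢ(f) + baseline + noise.

Here cᵢ is a concentration and Bᵢ is that compound's pattern under the sequence used. Near 3.56 ppm, two terms matter: glycine's singlet and myo-inositol's multiplets. Their nearest lines are about 15 Hz apart, while cord linewidths typically exceed 20 Hz. One peak area therefore gives one equation with two unknowns.

Brain convention solves it by neglecting glycine. Yet healthy mouse lumbar grey matter seems to hold nearly twice as much glycine as myo-inositol. Setting that term to zero pushes its signal into the myo-inositol estimate and the residual. Retaining it is the essential step, and the procedure follows from there.

1. Concentrations depend on tissue mix, and separability depends on linewidth. Keep voxels consistently in grey matter, use an echo time near 14 ms, and require water linewidths of about 28 Hz or less.
2. Two unknowns need additional information. Include both compounds in a sequence-matched basis and fit up to 4.2 ppm, because myo-inositol resonates at 4.06 ppm and glycine does not.
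3. A necessary term leaves a misfit when deleted. Remove glycine and examine 3.45–3.65 ppm, expecting clear worsening in cord but little in hippocampus.
4. Myo-inositol's spread-out signal may be the harder one to measure. Accept Cramér-Rao bounds up to roughly 15%, give the number passing per group, and leave its change undetermined if most fail.
5. Coupled signals dephase as echo time lengthens. Test phantoms and a few mice near 30 ms, where myo-inositol is suppressed and a weakened glycine singlet survives.
6. Ratios also depend on their denominator, so establish that creatine/water is stable.

An increase belongs to myo-inositol only if its other resonances increase too. Evidence for a disease-related glycine rise is limited to autoimmune encephalomyelitis here, so these fits must establish what nerve injury does. Demonstrating glial activation requires independent evidence, such as astrocyte and microglial staining.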